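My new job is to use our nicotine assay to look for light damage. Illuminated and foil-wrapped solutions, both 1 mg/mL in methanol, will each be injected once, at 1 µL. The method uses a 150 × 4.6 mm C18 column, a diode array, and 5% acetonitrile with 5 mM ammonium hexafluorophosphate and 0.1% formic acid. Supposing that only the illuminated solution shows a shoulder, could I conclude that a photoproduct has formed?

I would be treating peak shape as chemical evidence, in a method where a scarce counterion does the retaining and the sample comes in a much stronger solvent. In such conditions a single pure compound can look different on successive runs. Both conformers and a disturbed equilibrium around the plug have been suggested, and neither is proven.

For nicotine with 5 mM hexafluorophosphate, 1 µL of methanol is enough, even though it amounts to less than 0.1% of the void volume. The shoulder might therefore land on the illuminated sample by chance, and on the control next time. I could report photodegradation where there was none, so that result alone would establish nothing.

I need a steady control peak before I compare anything. I will make the aqueous component 20 mM in ammonium hexafluorophosphate, which lets me keep methanol and the 1 µL injection. If I am held to 5 mM, I will inject 0.5 µL, or transfer both solutions into mobile phase after exposure. Then I will overlay about six injections of each. The controls should coincide, and a real product should recur in the same place in every illuminated trace. Even then, I will compare its UV spectrum with nicotine's before calling it a new compound.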